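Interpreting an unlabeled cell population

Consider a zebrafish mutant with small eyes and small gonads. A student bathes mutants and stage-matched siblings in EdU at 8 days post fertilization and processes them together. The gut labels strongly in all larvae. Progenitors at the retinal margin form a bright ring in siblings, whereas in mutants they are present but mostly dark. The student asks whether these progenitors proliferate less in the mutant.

The straightforward reading is justified. A dark population is suspect when its multiplying wild-type counterpart also fails to label, as can happen with larval germ cells. Evidence for that exception is mixed, and germ line researchers should test it against cell counts over time. Here the target is retinal, and the siblings demonstrate incorporation in that very cell type. The student should calculate 100 × labeled progenitors / all progenitors for each larva and compare genotypes. A lower value indicates that fewer mutant progenitors replicated their DNA during the bath.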